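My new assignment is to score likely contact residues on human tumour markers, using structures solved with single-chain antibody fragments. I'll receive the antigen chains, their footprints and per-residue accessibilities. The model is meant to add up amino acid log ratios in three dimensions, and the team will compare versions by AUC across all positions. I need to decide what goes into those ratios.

I'll divide each amino acid's footprint frequency by its frequency everywhere else, core included, and take logs, using training families only. Then I'll sum within 22 Å of each Cα, fading the weights from 1 to 0.2.

Surface-only counting reduces all-position AUC on antibody-bound chains, by nearly a tenth at a 10% accessibility cutoff, and refitted exposure doesn't wholly rescue it. I expect our fragments to behave likewise.

Why would that be? Probably the full table carries a surface-versus-core signal that this AUC rewards. Its scores do correlate with exposure. But filtering also leaves fewer observations, and noise might explain the unrecovered portion, so the cause isn't settled.

I could randomly thin the full data to the filtered epitope and background counts about twenty times, then compare all tables on identical held-out families, with and without refitted exposure. If filtering trails nearly every thinned table, sample size alone can't account for it. If thinning hurts similarly, I'd retest with more data. Under either outcome, I'm keeping the buried residues.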